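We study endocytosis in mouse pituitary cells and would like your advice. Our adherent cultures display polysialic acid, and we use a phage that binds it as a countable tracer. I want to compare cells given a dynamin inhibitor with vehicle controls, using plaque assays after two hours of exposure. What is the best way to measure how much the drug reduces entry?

Blocked cells can still bind tracer, which could hide your drug's effect. Acid may damage them while leaving phage behind, and proteolysis is incomplete. Use soluble polysialic acid to release it, at 1 mg/mL in medium for three five-minute rounds at 37 °C, renewing the solution and keeping drug or vehicle present. Finish with five PBS washes. Within each condition, subtract the titer of matched unlysed cells from the lysate titer, then compare. Your cells need their own validation, so add rounds if unlysed samples contribute more than a minor fraction.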